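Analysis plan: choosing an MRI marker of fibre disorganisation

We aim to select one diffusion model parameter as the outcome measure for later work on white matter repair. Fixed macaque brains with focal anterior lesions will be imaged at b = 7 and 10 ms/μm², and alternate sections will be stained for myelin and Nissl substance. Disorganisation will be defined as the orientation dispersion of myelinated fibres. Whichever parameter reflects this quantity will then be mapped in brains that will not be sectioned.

The marker will be selected from a regression containing four stain metrics together. In such tissue, myelin dispersion entered alone points almost unequivocally to extra-axonal signal replacing intra-axonal signal, because its slopes include the effects of correlated features. We would then carry a compartment fraction forward as our measure of disorganisation. With the other metrics included, the attribution changes to fibre orientation dispersion.

1. We will register both stains to the MRI and calculate myelin density, myelin dispersion, Nissl density and Nissl dispersion in each white matter voxel.

2. For each shell, we will calculate the signal's anisotropy and its spherical mean, the average across gradient directions.

3. Each summary will be fitted as y = a + c1 × myelin density + c2 × myelin dispersion + c3 × Nissl density + c4 × Nissl dispersion. The choice of marker depends chiefly on this step.

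4. The c2 slopes will be compared with the signal changes predicted for each candidate parameter. Nissl dispersion will not stand in where myelin sections are damaged, since it maps to the fraction swap even after adjustment.

5. We will overlay the measured and winning patterns, because probabilities constrained to total one can award nearly 100% to a poor fit. Dispersion cannot move the spherical mean, so any remaining shift will be recorded as a separate contribution.

6. We will also fit myelin dispersion alone on the same voxels. A different winner, or slopes differing by more than their uncertainty, will indicate shared variance without showing which metric is responsible, and the joint fit will take precedence if its pattern matches. Agreement will be accepted provisionally, since unstained features or poor stain measurements could bias both fits.

If the overlay is poor, we will report the pattern as unexplained and nominate no marker. If it is good, we will adopt the joint fit's winner as the outcome measure.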